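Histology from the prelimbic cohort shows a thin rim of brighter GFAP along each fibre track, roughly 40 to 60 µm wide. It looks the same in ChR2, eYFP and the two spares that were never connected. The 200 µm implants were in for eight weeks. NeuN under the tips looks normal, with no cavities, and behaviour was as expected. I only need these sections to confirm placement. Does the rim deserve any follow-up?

No, that rim is the ordinary astrocyte response to a chronic implant, and 40 to 60 µm is unremarkable for a 200 µm fibre after eight weeks. Its matching appearance in ChR2, eYFP and never-connected mice points to the fibre itself, and normal NeuN without cavities gives you no reason to suspect light damage. You don't need extra stains or quantification.

Go ahead and confirm placement. The rim helps here, because it outlines the track. Follow it through adjacent sections to its deepest point, since a slightly oblique cut can make the tip look shallower than it was. Plot that point on the atlas, using the forceps minor and midline as landmarks, and check that expression lies beneath it, ideally while blind to the behavioural results.

Save one representative image for the placement figure, and note that a thin GFAP rim was present in all groups.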